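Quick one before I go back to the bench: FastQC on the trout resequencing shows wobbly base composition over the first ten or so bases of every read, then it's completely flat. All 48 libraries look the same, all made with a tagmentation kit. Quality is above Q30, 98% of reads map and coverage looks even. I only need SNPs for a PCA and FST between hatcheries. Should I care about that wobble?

No, that wobble is normal for tagmentation. The transposase has a slight sequence preference where it inserts, which skews composition over the first ten or so bases. Those are real genomic bases, so you don't need to crop them, and they won't distort your PCA or FST. Carry on with your usual adapter trimming, duplicate marking and SNP calling.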